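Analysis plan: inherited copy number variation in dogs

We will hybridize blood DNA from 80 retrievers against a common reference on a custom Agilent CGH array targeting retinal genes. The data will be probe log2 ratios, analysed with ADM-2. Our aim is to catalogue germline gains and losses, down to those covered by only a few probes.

We will call at threshold 6, filter on probe amplitude, inspect all profiles and independently confirm reportable variants. On one custom human array, threshold 8 sacrifices roughly half the true calls, predominantly short ones, yet can pass long, shallow artifacts. That estimate includes unvalidated database matches and is not established in dogs, so we will check both thresholds and the filter against about ten short canine variants found and confirmed by other methods. Should any fail the filter, it will only prioritize inspection. We will retain 6 unless 8 recovers every variant that 6 finds.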